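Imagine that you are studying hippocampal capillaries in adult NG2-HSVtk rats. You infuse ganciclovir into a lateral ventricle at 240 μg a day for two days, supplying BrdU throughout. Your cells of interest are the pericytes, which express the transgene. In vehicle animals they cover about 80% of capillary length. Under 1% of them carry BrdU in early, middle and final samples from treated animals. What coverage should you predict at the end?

Predicting bare capillaries would be the hasty mistake here. Near-total loss within two days happens to NG2 glia, apparently because deaths push their neighbors to divide while ganciclovir is still arriving. Our pericytes, however, remain almost entirely unlabeled throughout infusion, so they are not being recruited into division. The ordinary reasoning therefore stands. The drug mainly kills dividing cells, hardly any pericytes divide, and coverage should stay near 80%. Findings with this model vary among laboratories, so measure coverage against your vehicle group and check for barrier leakage.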